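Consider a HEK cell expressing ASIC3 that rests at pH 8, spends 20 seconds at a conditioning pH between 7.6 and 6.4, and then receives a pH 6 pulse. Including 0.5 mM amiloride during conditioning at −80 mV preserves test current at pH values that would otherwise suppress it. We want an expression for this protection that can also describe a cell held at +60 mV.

The test peak counts channels that escaped desensitization. If the desensitized-to-available ratio is 10^(n(pH50 − pH)), normalized current is 1/[1 + 10^(n(pH50 − pH))].

In a simplified equilibrium model, drug at concentration c binds available and desensitized channels with dissociation constants KA and KD. This multiplies the ratio by (1 + c/KD)/(1 + c/KA), giving an acidic shift of

Δ = (1/n) log10[(1 + c/KA)/(1 + c/KD)].

Reusing Δ across voltages assumes constant affinities. For a cation in the pore, positive voltage raises both constants, eventually driving Δ toward zero. Amiloride's shift does nearly vanish as block weakens, while its slowing of decay persists. Each effect therefore needs its own voltage test.

The expression also gives zero whenever KA equals KD. An extracellular mutation that alters the desensitized state could thus erase the shift while binding continues.

This model is illustrative and does not prove a site. In practice, record concurrent control and drug curves at both voltages in matched solutions, confirm equilibration, fit each slope freely, and compare control-minus-drug midpoints. Measure block and decay separately.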